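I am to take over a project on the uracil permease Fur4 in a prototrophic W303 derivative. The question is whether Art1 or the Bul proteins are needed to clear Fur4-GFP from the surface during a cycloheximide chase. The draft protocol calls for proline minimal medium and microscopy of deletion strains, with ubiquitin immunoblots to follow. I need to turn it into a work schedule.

The biggest change I need is a second nitrogen source. For Can1 in Σ1278b, cycloheximide-induced endocytosis depends on Bul1/2 in ammonium medium lacking its substrates, while sparse evidence suggests that neither Bul1/2 nor Art1 is required on proline. That does not identify the adaptors for Fur4 in W303, but it means proline alone could make me miss a route.

First, I will prepare two minimal media that differ only in nitrogen source, one with proline and one with 10 mM ammonium sulfate. Both will lack uracil, since a substrate can trigger its transporter's endocytosis by itself. My prototrophs will grow without it.

Second, I will grow wild-type and art1Δ bul1Δ bul2Δ cells in each medium at 29 °C. Starting with the triple mutant keeps overlap among these adaptors from disguising their involvement. I will express Fur4-GFP from the GAL1 promoter in 2–3% galactose, then add 3% glucose for one hour.

Third, I will split every culture into treated and untreated halves. Borrowing the Can1 conditions as a starting point, I will use 50 µg/mL cycloheximide, sample for ubiquitin conjugates at 30 minutes, and image at three hours. A response means that fluorescence moves from the surface to the vacuole relative to the untreated half.

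Finally, I will judge and report each medium separately. If the wild type does not respond, I cannot assign adaptors in that medium. If the triple mutant still responds, I will record that Art1 and Bul1/2 are not required there, and move on to Rsp5 and other arrestins. If the wild type responds and the triple mutant keeps Fur4 at the surface, I will use that medium to test art1Δ against bul1Δ bul2Δ.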